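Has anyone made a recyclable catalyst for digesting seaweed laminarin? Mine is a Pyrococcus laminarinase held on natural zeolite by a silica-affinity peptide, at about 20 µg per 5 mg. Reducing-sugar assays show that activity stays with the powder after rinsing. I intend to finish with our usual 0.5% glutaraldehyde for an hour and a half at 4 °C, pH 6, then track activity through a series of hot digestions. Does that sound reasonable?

Raise the glutaraldehyde to 10% unless you can titrate it first. Under those cold, brief conditions, your usual dose could leave something like half the laminarinase free to leach. Rinsing hides this because the peptide holds on in ordinary buffer. Its grip is still reversible, and with no amines on the mineral, only extensive bonding between enzyme molecules makes retention permanent.

Mix two volumes of 25% stock with three of pH 6 phosphate, and use 100 µL per 5 mg of powder. Keep your time and temperature, rotate throughout, and finish with three 500 µL washes.

To see whether it worked, expose an aliquot to three five-minute changes of 1 M betaine, pH 6, at room temperature. An unfixed sample should give active eluates, while yours should not.

Also assay the solids before and after treatment using laminarin itself. Strong crosslinking clumps the particles, which could hinder a polymeric substrate, and the dose guidance rests mainly on a small chromogenic one. If activity suffers, find the lowest concentration that still resists betaine. Carry unfixed powder through your digestions too, as it may initially do better.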